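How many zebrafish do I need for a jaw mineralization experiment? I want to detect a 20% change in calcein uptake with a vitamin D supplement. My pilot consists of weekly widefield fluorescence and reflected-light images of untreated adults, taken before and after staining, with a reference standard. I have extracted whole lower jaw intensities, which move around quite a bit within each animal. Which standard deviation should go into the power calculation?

Remeasure the pilot with the breeding tubercles excluded before estimating any standard deviation. These skin spikes have dead keratin caps that absorb calcein. A cluster can shed overnight and remain unstainable for 7–14 days, so your variance may partly describe skin renewal. Caps also inflate the mean from which you define a 20% effect.

Overlay all visits for each fish and mark every spot where either imaging mode ever shows tubercles. Extend that mask until their glow fades, and apply it throughout. Outside it, calculate F = (mean bone − mean background) / mean reference. Uptake is F after staining minus F before. That subtraction alone would leave freshly stained caps in your result.

Next, calculate your planned endpoint for each fish, such as average uptake, and take its standard deviation s across fish. For 80% power at a two-sided 5% level, you need roughly 16s²/d² fish per group, where d is 20% of the corrected mean. Allow extra for tank effects. The masking is based on anatomy, so verify it with histology.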